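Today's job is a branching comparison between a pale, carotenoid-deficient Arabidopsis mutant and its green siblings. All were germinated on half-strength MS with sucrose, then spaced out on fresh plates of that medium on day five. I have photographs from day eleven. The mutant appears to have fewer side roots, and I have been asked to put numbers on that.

Carotenoids and a transfer make me think of fluridone. Sudden inhibition boosts branching on existing root while reducing it on later growth, which forces separate counts. Here, though, the deficiency is lifelong and the fresh plates introduced no inhibitor, so the move created no such divide. I will count emerged laterals along each whole root, measure primary length, and compare genotypes as usual. If the mutant's count is lower, I can report reduced branching at face value.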